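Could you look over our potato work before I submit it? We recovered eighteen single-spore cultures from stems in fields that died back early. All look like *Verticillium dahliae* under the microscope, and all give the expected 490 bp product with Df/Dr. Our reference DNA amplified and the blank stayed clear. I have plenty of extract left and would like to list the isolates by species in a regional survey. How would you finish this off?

Use that spare DNA to sequence ITS from all eighteen with ITS1/ITS4. Potato also carries *Gibellulopsis nigrescens*, a similar-looking fungus that can give the same Df/Dr product, and your controls cannot reveal that mistake. Align and trim the reads alongside authenticated *G. nigrescens* and all ten *Verticillium* species, then build a bootstrapped tree rooted on *Gibellulopsis*. List an isolate as *V. dahliae* only if it joins those references and a properly controlled A1f/A1r test for *V. longisporum* is negative. Until then, your survey identifications remain presumptive.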